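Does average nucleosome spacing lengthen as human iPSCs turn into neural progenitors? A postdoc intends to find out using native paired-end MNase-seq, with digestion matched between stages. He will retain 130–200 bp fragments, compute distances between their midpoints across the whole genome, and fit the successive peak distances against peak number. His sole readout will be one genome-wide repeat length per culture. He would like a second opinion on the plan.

The plan is sound as written. The slope of his fit gives the repeat length, and the ordinary fragment window suits that measurement.

That window deserves scrutiny when profiles are centered on REST or CTCF motifs. Such sites can contribute central fragments of about 122–137 bp, at least in the one iPSC line and derived progenitors for which those sizes are known. Results are mixed across labs as to whether a factor or a fragile nucleosome protects them. Anyone interpreting those sites should therefore inspect length by position and check the particle with histone and factor ChIP.

Here, however, the only output is a genome-wide average. Fragments lying on those motifs make up a negligible share of the reads and will not materially move the peaks he fits. Narrowing to 162–188 bp would sacrifice many ordinary nucleosome reads with no benefit to this question, and ChIP would add nothing to the spacing estimate.

He should keep 130–200 bp and compare repeat lengths across his replicate cultures.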